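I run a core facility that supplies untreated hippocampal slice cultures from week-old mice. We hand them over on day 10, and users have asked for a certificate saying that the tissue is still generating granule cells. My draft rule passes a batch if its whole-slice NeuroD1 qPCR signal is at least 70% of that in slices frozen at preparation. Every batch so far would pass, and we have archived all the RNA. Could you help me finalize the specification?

Please change the target before issuing certificates. A batch making only a tenth as many granule cells as it did initially could pass, because cultured slices can retain NeuroD1 mRNA long after production has dropped.

Reassay the archive for DCX, adding Hes5 where RNA permits. For each, calculate ΔCt = target Ct − reference Ct, then report 100 × 2^−(ΔCt − mean ΔCt at preparation). In future batches, test pools of four to six slices at preparation, on day 3 and at handover. Ordinary cultures will probably read near half on day 3 and head toward 20–30%, so your 70% cutoff cannot simply carry over.

The support for those values is slim, so set your limits against cell counts. Give spare slices a 48-hour BrdU pulse starting at preparation or at handover, maintain them for 14 further days, and count BrdU/Prox1 double-positive cells per dentate area.

The certificate should state that transcript percentages understate the loss of new neurons and apply only to untreated tissue. Offer earlier delivery to users who need active neurogenesis.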